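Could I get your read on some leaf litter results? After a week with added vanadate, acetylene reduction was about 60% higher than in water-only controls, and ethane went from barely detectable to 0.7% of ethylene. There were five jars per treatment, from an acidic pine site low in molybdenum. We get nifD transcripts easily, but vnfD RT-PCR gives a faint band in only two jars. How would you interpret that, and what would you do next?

I'd read that as good preliminary evidence that vanadium nitrogenase is contributing alongside the Mo enzyme. The V enzyme typically gives ethane at roughly 2 to 4% of ethylene. If it produced all your extra activity, it would account for about 38% of the ethylene, giving 0.75 to 1.5% ethane overall. Your 0.7% is close, although I'd check that one or two jars aren't driving the means.

The weak vnfD result doesn't count much against this, since primer coverage is patchy and pine litter extracts inhibit RT-PCR. Abundant nifD transcripts are expected in a mixed community. The main alternatives are that vanadium is entering NifDK, which can also yield ethane, or that the addition favoured organisms using the iron-only enzyme. A pH shift or Mo contamination of the stock could raise activity, but explains the ethane poorly.

Start with the material you have. Sequence the two faint bands, because vnfD primers can amplify related nitrogenase genes. Repeat the reverse transcription with RNA diluted fivefold and tenfold, including an RNA spike and no-RT controls. Test the DNA for vnfD, and the cDNA for anfD. If vnfD remains weak, try a second primer set targeting vnfG or vnfK.

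Then repeat the incubation with water, vanadate, molybdate and both metals, using about eight jars each of well-mixed litter at matched pH and moisture. Keep your vanadate dose and sample at days zero, two and seven. If molybdate maintains or raises activity while lowering the ethane ratio and vnfD expression, you have a strong case for V nitrogenase compensating for Mo shortage. Include litter without acetylene in every treatment, plus acetylene-only blanks, because both litter and gas can contribute background hydrocarbons.

If transcripts stay ambiguous, send headspace and source acetylene for carbon isotope analysis (ISARA), which distinguishes Mo from alternative nitrogenase activity without primers. Calibrate with 15N2 before reporting nitrogen inputs, since the usual conversion factor underestimates fixation by the V enzyme.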